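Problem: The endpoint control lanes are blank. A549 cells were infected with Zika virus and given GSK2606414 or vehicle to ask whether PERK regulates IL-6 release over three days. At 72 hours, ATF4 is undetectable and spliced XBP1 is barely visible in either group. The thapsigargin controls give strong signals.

Most people first repeat the validation at 24 hours or earlier, before these markers fade. That overstates selectivity, because the drug can partially lower IRE1α phosphorylation at 48 and 72 hours while sparing it at 24. The sensors stay phosphorylated in vehicle, so blot PERK with phosphorylated and total IRE1α at every IL-6 sampling. Supporting data are sparse, so compare your own phosphorylated-to-total ratios with and without drug. If IRE1α falls, try titration, which may not separate the effects. Failing that, report both and test attribution by depleting PERK.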